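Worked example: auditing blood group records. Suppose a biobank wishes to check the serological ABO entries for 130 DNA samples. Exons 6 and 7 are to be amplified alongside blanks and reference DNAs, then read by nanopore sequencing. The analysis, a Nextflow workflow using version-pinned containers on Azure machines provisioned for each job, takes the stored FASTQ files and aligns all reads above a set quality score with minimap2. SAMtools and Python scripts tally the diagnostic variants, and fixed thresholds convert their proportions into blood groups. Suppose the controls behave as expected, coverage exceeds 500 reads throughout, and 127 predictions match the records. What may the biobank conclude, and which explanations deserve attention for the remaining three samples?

I picture an ABO molecule on its way through this audit. It waits in a freezer, is copied, receives a barcode and passes through a pore. Storage may break it, but is very unlikely to rewrite the same diagnostic base across many copies. Once it becomes a FASTQ record, waiting and transfer change nothing of interest, and pinned containers keep the analysis consistent on each new machine.

Its first vulnerable moment is primer binding. If it carries a mismatch there, its partner allele may be copied instead, and 500 reads would simply repeat that omission. At the pore, the single-base deletion that marks most O alleles could also be miscounted, nudging a proportion across a fixed threshold. Either could affect an occasional sample, but correct references and 127 matches argue against a widespread problem.

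I also ask whether this molecule represents the red cells that were typed. It may have entered the wrong tube, or its donor's result may have been mistyped. More rarely, transfusion or a stem cell transplant separates the DNA result from the serology. Weak subgroups, variants outside exons 6 and 7, and the Bombay phenotype can also defeat the prediction. These are uncommon, but only three cases need explaining.

I would conclude that the records are well supported, with 97.7% concordance at the level of ABO group, although swaps between people of the same group would be invisible. The three exceptions are unresolved discrepancies, and I would look first for clerical or sample identity errors. I would check the original records and clinical histories, inspect allele proportions and the full reads, and retest independent aliquots with different primers. Persistent disagreements deserve fresh forward and reverse serology, followed by wider ABO and, if indicated, FUT1 sequencing, before any entry is changed.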